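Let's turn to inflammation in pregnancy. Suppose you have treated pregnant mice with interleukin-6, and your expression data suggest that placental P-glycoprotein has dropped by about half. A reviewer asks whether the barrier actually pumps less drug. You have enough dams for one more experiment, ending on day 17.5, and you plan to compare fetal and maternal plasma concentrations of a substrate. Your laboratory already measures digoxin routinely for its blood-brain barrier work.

Your choice of substrate will largely decide this experiment. The mouse placenta has two syncytial layers, with the pump at their interface. Gap junctions join their cytoplasms, and a slim molecule that crosses membranes poorly, like digoxin, can apparently take that passage and avoid the pump. Success in brain tells you nothing about this.

Work out the cost. The expected fold change is R/[1 + a(R − 1)], where R is the effect of complete knockout and a is the fraction of activity left. With digoxin, R is around one and a half at best, so halving activity adds a fifth or less. With bulky, lipophilic paclitaxel, R is around seven, and you gain roughly three quarters.

So infuse paclitaxel subcutaneously, starting at 3 µg/h for 48 hours, and confirm a plateau. Inflammation can alter plasma proteins, so run equilibrium dialysis for both groups. Multiply each fetal-to-maternal ratio by the fetal unbound fraction over the maternal one.

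The junctional route remains an inference, so check your probe's responsiveness with an inhibitor group.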